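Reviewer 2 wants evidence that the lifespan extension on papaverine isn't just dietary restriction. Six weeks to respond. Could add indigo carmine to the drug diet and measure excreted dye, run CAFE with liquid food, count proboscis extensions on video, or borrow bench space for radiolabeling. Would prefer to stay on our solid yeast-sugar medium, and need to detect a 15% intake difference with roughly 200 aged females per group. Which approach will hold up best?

I would use radiolabeling. It works on your own solid medium and is the most likely of the four to resolve a 15% difference. Excreted dye, using a different blue, is a good second choice if isotope approval and training would take more than two weeks. CAFE changes the diet and feeding posture, and proboscis extensions do not measure volume.

Add about 1 to 2 µCi/mL of phosphorus-32 dCTP to cooled medium, with papaverine or vehicle. Run 20 vials of ten females per group for 24 hours under your lifespan conditions, then freeze, rinse and scintillation count the flies. Convert counts to intake using weighed samples of each diet, with unlabeled flies as blanks. Use females maintained on their respective diets, and include a younger age, since early restriction could have faded. Start aging any additional flies now.

The vial is your replicate. Twenty per group gives about 80% power for a 15% difference if the coefficient of variation is 16% or less, so check that in a pilot with spare flies. Report the intake ratio with its confidence interval and show that it excludes a 15% reduction, because a nonsignificant result alone will not answer the reviewer.

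The main weakness is that retained label also reflects absorption and excretion, which papaverine might alter. Dye makes a useful cross-check, but avoid indigo carmine. Papaverine can make it less visible over time in sugar agarose, and any such loss in your medium would mimic dietary restriction. I would use 1% Blue No. 1, which is more stable, after checking that its signal holds in fly-free medium with and without drug over the full storage and feeding time. Feed from removable caps for 24 to 48 hours, sum the dye in the flies and on the vial walls, and read it at 630 nm against standards and undyed controls.

Count eggs too, since maintained fecundity argues against restriction. If intake does fall, the next test is lifespan across several yeast concentrations, with and without drug, and that would need an extension from the editor.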